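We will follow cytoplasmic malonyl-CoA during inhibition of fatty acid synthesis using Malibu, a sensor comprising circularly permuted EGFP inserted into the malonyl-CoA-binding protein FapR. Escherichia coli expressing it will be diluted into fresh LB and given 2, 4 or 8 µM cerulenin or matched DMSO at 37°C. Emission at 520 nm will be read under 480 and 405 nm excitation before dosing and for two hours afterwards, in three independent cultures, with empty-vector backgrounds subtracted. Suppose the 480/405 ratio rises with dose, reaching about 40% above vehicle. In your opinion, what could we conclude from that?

Sensors like this are characterised as purified protein in buffer, and their ratio relies on steady pH because the two excitation bands report the protonated and deprotonated chromophore. Your cells need to supply that stability themselves.

A different resting pH could alter the size of the response, but that would rescale a real signal without creating one. To produce the whole 40% rise, cerulenin would have to hold the cytoplasm at least roughly 0.15 pH units above vehicle, and more if the chromophore is already largely deprotonated. That is a small shift, but E. coli in fresh LB regulates its pH well, and low micromolar cerulenin does not directly target proton transport. Any loss of membrane function would tend to acidify the cytoplasm and lower the ratio. Meanwhile, cerulenin blocks FabB and FabF, shutting down the main sink for malonyl-CoA, so accumulation is the expected consequence.

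I would conclude that cerulenin raises free cytoplasmic malonyl-CoA in a dose-dependent way over those two hours. The 40% describes the sensor ratio and cannot be converted into a concentration change without calibration. A binding-deficient sensor at 8 µM would be a useful confirmation, and I would expect it to stay nearly flat.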